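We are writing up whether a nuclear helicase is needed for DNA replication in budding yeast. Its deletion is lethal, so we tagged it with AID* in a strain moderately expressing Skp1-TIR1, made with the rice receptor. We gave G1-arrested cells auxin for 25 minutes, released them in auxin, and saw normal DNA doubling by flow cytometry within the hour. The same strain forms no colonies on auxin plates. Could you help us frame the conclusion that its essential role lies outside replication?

Hold that conclusion until you know the helicase was absent during S phase. Failure to form colonies shows only eventual loss of function.

It is natural to regard Skp1-TIR1 as the faster receptor, given the assembly argument and experience in fission yeast. In S. cerevisiae it can be much slower, needing around two hours to clear a nuclear protein that plain TIR1 removes in roughly twenty minutes. Your cells may have replicated with plenty of helicase left. That estimate rests on limited reporter evidence, so measure it directly.

Add 1 mM NAA under your arrest conditions and blot for the helicase over three hours, alongside an NAA-treated tagged strain with no receptor. Release cells only once it has cleared. If that arrest is too long, rebuild with plain TIR1 at moderate expression. Expect to lose up to about a third of the baseline, and measure this without auxin as 1 − signal(receptor)/signal(no receptor).

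Then repeat the DNA profiles. Normal replication after verified depletion would support your interpretation.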